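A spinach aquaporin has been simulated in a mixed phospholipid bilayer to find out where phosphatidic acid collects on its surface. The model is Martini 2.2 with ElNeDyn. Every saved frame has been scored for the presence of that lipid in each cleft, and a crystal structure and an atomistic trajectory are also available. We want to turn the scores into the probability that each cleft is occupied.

Each score arises from a lipid meeting whatever surface the protein presents at that moment. The elastic network preserves the backbone, but side chains form much of that surface. A bulky one can turn from the core into the membrane without disturbing backbone RMSD.

Suppose a residue has its native orientation in a fraction f of frames. Averaging the scores gives

p = f·p_native + (1 − f)·p_flipped,

where p_native and p_flipped are the occupancies within each class of frame. If the real residue stays inward, we want p_native, and our error is

p − p_native = (1 − f)(p_flipped − p_native).

More replicas cannot remove this term, because all use the same model. It can take either sign, since a protruding group may obstruct a lipid or offer it contacts.

To evaluate it, list the bulky residues around every cleft, including sites known in homologs. Define x as the distance from each outermost bead to a core backbone bead, and obtain its reference x₀ from the mapped crystal structure. Follow x over a few microseconds or more, flag lasting outward excursions, and sort the frames. An excursion counts as artificial if experimental and atomistic evidence consistently place the residue inward. If it alters occupancy, or leaves too few native frames to tell, a new run is needed.

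That run must bring f close to one. Apply V = ½k(x − x₀)² to the offending residues only. Because x is internal, the protein still tilts and diffuses. A harmonic well gives a variance of about RT/k, so matching the atomistic standard deviation σ suggests k ≈ RT/σ². Refine k against orientation, never binding.

Start from the native pose, treat equivalent subunits alike, and retain V through equilibration and all of production, since removing it restores the original bias. Finally, verify x, report both occupancies, and confirm that faraway clefts scarcely move.

This artifact is documented for one position in one transporter family. Only the traces of x will show whether the aquaporin shares it.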